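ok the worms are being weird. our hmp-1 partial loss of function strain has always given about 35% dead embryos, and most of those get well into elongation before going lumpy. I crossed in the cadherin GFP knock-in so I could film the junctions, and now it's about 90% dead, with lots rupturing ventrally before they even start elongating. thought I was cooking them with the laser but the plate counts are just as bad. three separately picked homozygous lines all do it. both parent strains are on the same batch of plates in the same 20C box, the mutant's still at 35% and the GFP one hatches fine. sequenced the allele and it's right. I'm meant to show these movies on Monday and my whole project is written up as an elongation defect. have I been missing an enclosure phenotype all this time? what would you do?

My bet is that the GFP tag slightly compromises cadherin function, which is harmless alone but enhances your hmp-1 allele. HMR-1's tail recruits HMP-1 through HMP-2, so a tag there could plausibly do this. Your elongation description still stands. The complex also seals the ventral midline, and weakening it further should expose that earlier requirement.

The alternative is a modifier carried in from the GFP strain. Three matching lines argue against an unlinked one, but would all share anything near the knock-in.

Before Monday, film 50 or so embryos from the untagged mutant by DIC at 20°C, starting before enclosure, with both GFP strains for comparison. Score ventral rupture versus elongation arrest. That gives you roughly 17 dying mutants, enough to catch a common enclosure defect, though not a rare one.

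Afterwards, cross in an independently made hmr-1 tag. If it's tolerated, use that, although enhancement by both would strongly implicate tagging. Otherwise, DLG-1::GFP or AJM-1::GFP will outline junctions without tagging the cadherin complex. Check that lethality stays near 35% before filming.

On Monday, lead with the DIC and hatch counts, and label the fluorescent movies as an enhanced background. Keep those lines, since they could be useful for studying enclosure.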